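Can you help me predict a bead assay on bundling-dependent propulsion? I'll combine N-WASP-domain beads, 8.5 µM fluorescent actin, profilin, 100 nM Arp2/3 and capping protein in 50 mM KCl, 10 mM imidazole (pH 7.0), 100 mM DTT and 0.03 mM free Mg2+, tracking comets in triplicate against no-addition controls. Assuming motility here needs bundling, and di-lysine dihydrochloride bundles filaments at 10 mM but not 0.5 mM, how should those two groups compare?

N-WASP activates Arp2/3 at the bead surface, building branched actin, while di-lysine can bundle the negatively charged filaments by acting as a multivalent counterion. Your very low free Mg2+ provides little such attraction itself.

Could the added salt explain a difference instead? At 10 mM, it raises ionic strength from roughly 55 to 85 mM, within the usual working range for these proteins, and there are no membranes to respond osmotically. That might adjust speed, but is unlikely to switch propulsion on.

Given your assumption, 10 mM should produce comets and sustained bead movement. At 0.5 mM, beads should resemble the no-addition controls, accumulating actin clouds with little or no propulsion.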